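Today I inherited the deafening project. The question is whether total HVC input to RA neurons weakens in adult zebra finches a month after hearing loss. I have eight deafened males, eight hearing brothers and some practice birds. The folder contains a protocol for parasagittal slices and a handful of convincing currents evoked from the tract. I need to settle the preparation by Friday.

I can only measure axons that remain connected between electrode and cell. HVC and RA sit about equally far lateral, but that doesn't keep their fibers inside a straight slice, and losses could masquerade as weakening. I'll mount each hemisphere on a roughly 26° wedge, cut face against the slope, dorsal side down. Since the angle is poorly established, my practice birds will each have one side cut flat. I'll choose the plane giving larger maximal evoked currents under matched conditions, then use it for both deafened and hearing birds.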